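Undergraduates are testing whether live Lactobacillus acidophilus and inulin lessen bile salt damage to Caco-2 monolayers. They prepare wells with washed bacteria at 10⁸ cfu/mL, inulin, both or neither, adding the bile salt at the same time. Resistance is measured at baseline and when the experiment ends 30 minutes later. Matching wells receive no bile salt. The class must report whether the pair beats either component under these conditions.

**1. When can a dense inoculum conceal cooperation between lactobacilli and a carbohydrate?**

This happens in overnight incubations, where heavily seeded bacteria reach high numbers without the carbohydrate's help and may aggravate the injury. Such experiments need tenfold dose steps around 10⁵ cfu/mL, judged under challenge, because neither acidity nor healthy unchallenged cells reveals the best dose.

**2. Should this class switch to 10⁵ cfu/mL?**

No. Their experiment lasts 30 minutes, which allows little growth. The dose added is essentially the dose the cells experience, and there is no lengthy growth advantage to erase. Diluting would simply cut exposure a thousandfold. They should keep their design.

**3. How should they reach a conclusion?**

They should subtract the empty insert's resistance and divide each final reading by its baseline. After checking that bile salt alone lowered this ratio, they should compare the pair with each component across independent repeats, giving confidence intervals. The result can be taken at face value for this dose and duration. Other doses would need their own testing.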